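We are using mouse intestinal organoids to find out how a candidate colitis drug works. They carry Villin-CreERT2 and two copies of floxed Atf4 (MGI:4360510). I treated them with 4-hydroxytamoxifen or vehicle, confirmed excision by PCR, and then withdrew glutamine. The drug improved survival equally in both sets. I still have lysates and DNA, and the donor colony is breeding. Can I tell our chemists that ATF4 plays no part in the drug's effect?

That conclusion would treat your vehicle organoids as having normal ATF4, when they may have none. Your allele has been described as null without recombination, owing to a loxP cassette that disrupts the donor site of the first intron. Any ATF4-dependent share of the benefit would be missing from both sets. The evidence is sparse and comes from another tissue, so test your own material.

Send the DNA for sequencing across the insertions. Most importantly, derive organoids from several Cre-negative homozygotes and wild-type littermates, induce them with thapsigargin, and blot for ATF4. Confirm stress by PERK phosphorylation. Remove background, normalize for loading, and express the homozygote signal as a fraction of the wild-type signal. If wild types give no band, repair the assay first.

A fraction close to one, with normal donors and protein loss after excision, supports your reading. A reduced fraction means repeating the experiment with wild types included. If it is around zero, retest the drug using knockdown in wild-type organoids or a validated conditional line before briefing the chemists.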